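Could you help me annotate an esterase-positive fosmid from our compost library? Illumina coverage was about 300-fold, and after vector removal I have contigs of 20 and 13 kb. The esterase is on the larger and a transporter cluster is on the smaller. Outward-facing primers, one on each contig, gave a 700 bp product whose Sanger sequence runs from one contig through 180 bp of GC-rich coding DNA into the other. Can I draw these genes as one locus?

Yes, you can. Two contigs put linkage in doubt when nothing joins them, because the clone could then hold two unrelated inserts separated by vector copies that the assembler collapsed. Your sequenced PCR product crosses directly from one contig into the other with no vector between them, so the ordinary reading of a single insert applies.

Merge the contigs using the Sanger sequence, call genes again so that any reading frame crossing the join is recovered, and assign taxonomy to the whole insert. Then draw the esterase and transporters on one map.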